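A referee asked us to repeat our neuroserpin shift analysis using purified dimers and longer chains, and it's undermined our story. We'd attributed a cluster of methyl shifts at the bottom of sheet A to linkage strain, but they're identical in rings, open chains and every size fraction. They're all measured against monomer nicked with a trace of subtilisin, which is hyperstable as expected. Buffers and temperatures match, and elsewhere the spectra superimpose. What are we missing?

My best bet is that the shifts belong to your reference, the one thing every comparison shares. Subtilisin can cut at several positions in the reactive loop and trim the ends. The inserted strand would then stop short, leaving a packing defect and a misplaced charged terminus at the bottom of sheet A, just where your cluster lies. A shortened strand can still confer hyperstability, so the melting behaviour wouldn't warn you.

Run denaturing LC-MS on the actual NMR reference, looking for both the large fragment and the small C-terminal peptide. Their masses will locate the cuts and reveal missing residues or mixtures that a gel would miss.

Then make a reference cut only at P1-P1′. I'd use tPA, since its complex with neuroserpin breaks down to release cleaved protein. Start at about 1:50 enzyme to serpin at 25 °C, follow by SDS-PAGE overnight, and add more if needed. Limited trypsin is a cheaper alternative, though more prone to extra cuts. Remove the protease and any polymer, confirm the masses, and repeat the methyl spectrum. If the cluster moves onto the polymer positions, you have your explanation.

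If it persists, the next candidate is the difference between a free terminus and a continuous chain, which even correct cleavage introduces. Latent neuroserpin offers an inserted but uncut comparison, although it has structural differences of its own. You could also nick the exposed linkers in your dimer, checking the site by mass. Peaks that then move to the matching cleaved positions point to chain continuity, while shifts that survive for as long as the subunits stay associated suggest a contact common to all the polymers.

Whichever you find, I'd withdraw the strain interpretation, because strain should vary between small rings and open chains. Tell the referee that the control showed the same subunit structure regardless of length or closure, which is a useful result, and recalculate the shifts against the verified reference.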